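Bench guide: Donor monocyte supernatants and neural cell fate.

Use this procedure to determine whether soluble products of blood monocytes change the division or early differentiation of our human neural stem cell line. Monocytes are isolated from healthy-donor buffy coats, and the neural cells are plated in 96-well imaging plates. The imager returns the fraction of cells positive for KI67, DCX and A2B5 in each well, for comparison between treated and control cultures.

Run the assay in KnockOut DMEM/F-12 plus 2% B27, using cells below passage 10. Standard Neurobasal/B27 can leave DCX and A2B5 deceptively flat while KI67 drops, and older cultures can stop giving a glial response.

1. Read the passage record before plating, because stem cell markers can persist after responsiveness fades.
2. Keep B27 as the supplement, since N2 tends to be too noisy for screening.
3. Incubate monocytes for 48 hours at one million per millilitre in serum-free StemPro neural medium, and confirm that they are alive. Serum-containing RPMI would itself inhibit differentiation.
4. Expose the neural cells to 5%, 12.5% and 25% supernatant for eight days. Match each level with mock-conditioned medium to account for the carrier.
5. On first use, duplicate the plate in Neurobasal/B27, with a reference inducer on both plates. This recommendation has only exploratory support and needs local confirmation.
6. Test for dependence on the base through the interactions in percent positive ~ conditioning × basal medium × dose + (1 | experiment), adding donor effects.
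7. Accept a negative only if it holds in young cells across media where the inducer works.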